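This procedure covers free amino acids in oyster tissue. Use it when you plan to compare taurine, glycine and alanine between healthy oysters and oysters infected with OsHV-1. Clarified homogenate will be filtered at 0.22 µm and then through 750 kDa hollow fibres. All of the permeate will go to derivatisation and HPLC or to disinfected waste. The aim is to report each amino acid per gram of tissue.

A 750 kDa module transmits about a twentieth of the OsHV-1 genomes in homogenate, enough to kill susceptible oysters by injection. Work that requires a noninfectious permeate therefore starts by trying 750 kDa and 500 kDa in series, checked from full-strength feed by qPCR and injection. Work that requires only the viral concentrate selects a membrane by recovery. In this procedure the permeate meets no animals or cells, and its infectivity has no bearing on a peak area, so one pass is appropriate.

1. Weigh the tissue and homogenise it on ice in a recorded volume. Cold slows the enzymes that alter the free amino acid pool.

2. Add a known amount of norvaline. This internal standard corrects for later losses.

3. Centrifuge and filter at 0.22 µm. Removing debris protects the fibres from clogging.

4. Pass the extract once through the 750 kDa module. Amino acids pass freely while very large material is held back.

5. Precipitate the remaining protein if your column method calls for it. Most soluble proteins are smaller than this cutoff.

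6. Clean the module between samples, and process a blank and a standard mixture in the same way. These reveal carryover and loss of analyte.

7. Disinfect the retentate, spare permeate and wetted equipment under the usual rules for infected tissue. This keeps virus out of drains and aquarium rooms.

8. Derivatise samples and standards together, and run them under identical conditions so that their responses are comparable.

9. Convert the corrected peak areas to concentrations, multiply by extract volume and any dilution factor, and divide by tissue mass. Report these values from the single-pass permeate without adding a second membrane or an infectivity assay.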